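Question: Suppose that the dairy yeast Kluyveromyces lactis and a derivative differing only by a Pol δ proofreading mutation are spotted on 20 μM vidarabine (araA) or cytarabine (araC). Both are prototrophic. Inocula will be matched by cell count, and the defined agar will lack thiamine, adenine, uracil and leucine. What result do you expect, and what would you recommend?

Model answer: Unequal loading is not a concern, because the cells are counted. However, the experiment asks an organism to finish making drugs intended for human enzymes. Activating enzymes differ between species, so a susceptible target may never encounter the inhibitor. Here the polymerase meets either drug only after phosphorylation. I would therefore suspect little inhibition of either strain, inviting the false conclusion that proofreading offers no protection.

In W303 Saccharomyces cerevisiae on this medium, insensitivity stems mainly from poor initial phosphorylation rather than poor uptake. Human adenosine kinase (ADK) together with deoxycytidine kinase (DCK) confers sensitivity to both drugs without an added transporter.

Whether K. lactis behaves likewise needs checking. Express the pair in both strains, verify equal protein levels, and titrate from 10–20 μM for five days alongside the originals. If activation was the obstacle, the kinase-bearing mutant should be inhibited while its kinase-free counterpart grows.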